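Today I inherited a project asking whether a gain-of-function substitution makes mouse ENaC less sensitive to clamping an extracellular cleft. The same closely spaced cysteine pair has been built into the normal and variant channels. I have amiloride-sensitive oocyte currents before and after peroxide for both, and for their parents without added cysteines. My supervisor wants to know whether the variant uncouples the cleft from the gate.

A peroxide response like this can arise from background decline, linking, and DTT-resistant oxidation of individual engineered thiols. The parent channels capture only the first. If the variant changes the third, I could mistake that for uncoupling.

I therefore need parent, both singles and double in each background. After screening for spontaneous bonds with 10 mM DTT for two to five minutes, I will give fresh oocytes 1 µM copper sulfate for about 40 seconds, wash, and apply DTT for one minute. Copper can link without inhibiting controls, but support comes from one pair, so the parents go first. Only the doubles should show lasting, DTT-reversible changes.

Other oocytes get 0.045% peroxide, wash and DTT for three, one and two minutes, while I watch the singles for excess unrecovered loss.

Taking R as current after over before, I will estimate inhibition as 1 − R_double / R_expected, where R_expected = R_single1 × R_single2 / R_parent. I will compare backgrounds using the reagent gentlest on the controls, remembering that unequal linked fractions could also produce a difference.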